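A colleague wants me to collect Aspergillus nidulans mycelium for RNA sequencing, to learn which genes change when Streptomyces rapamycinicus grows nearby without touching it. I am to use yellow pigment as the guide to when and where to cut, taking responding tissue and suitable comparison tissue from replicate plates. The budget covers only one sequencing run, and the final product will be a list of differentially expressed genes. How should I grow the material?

The gene list depends on my recognising responding tissue before the colonies meet. The bacterium induces pigment at that stage, but on minimal agar the dense mycelium seems to make it much harder to spot. I might wait until contact or cut the wrong region. Minimal plates tempt me with their biomass, but I would rather pool thin mycelium whose colour I can see.

I will use nutrient-free agar, containing just 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Two opposite 15 mm wells will hold the food, with Aspergillus minimal agar under the fungus and M79 agar under the bacterium. Each receives 1 µL of spores, at 5 × 10⁶/mL and 5 × 10⁸/mL respectively. I will watch the plates over seven days at 30°C.

Fungus-only plates need the same layout, both to show that the yellow depends on the bacterium and to keep nutritional differences out of my comparison. I will harvest the yellow facing edge while a gap remains, and take the matching edge from those controls on the same day.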